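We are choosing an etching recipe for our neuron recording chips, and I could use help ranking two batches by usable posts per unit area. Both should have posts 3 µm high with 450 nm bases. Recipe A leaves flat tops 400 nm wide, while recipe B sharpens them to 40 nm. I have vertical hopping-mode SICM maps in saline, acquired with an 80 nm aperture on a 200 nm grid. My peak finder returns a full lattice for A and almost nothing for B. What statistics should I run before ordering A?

Hold the order, because your counts may reflect which posts the pipette can sense. A's broad tops block current from above. B's tiny tips are easily missed, and its sides, about 4° from vertical, restrict current so little that the approach may end at the chip surface. A perfect B batch could look empty.

1. Confirm a patch of B by electron microscopy and use it to test your settings. There is little evidence on exactly when posts drop out.
2. Remap both batches with the pipette pointing and hopping at θ = 33° to the substrate, so that the sidewalls can trigger the setpoint.
3. Set hops above height/sin θ, about 5.5 µm. Each post masks height/tan θ, about 4.6 µm, so rotate the chips and exclude any area that remains hidden.
4. Before finding peaks, correct the slope and transform the step-like traces using height = w sin θ + u cos θ. Here w points back along the pipette, and u points upward at right angles to it.
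5. Reinspect the reference patch for probe damage, then compare posts per visible area.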